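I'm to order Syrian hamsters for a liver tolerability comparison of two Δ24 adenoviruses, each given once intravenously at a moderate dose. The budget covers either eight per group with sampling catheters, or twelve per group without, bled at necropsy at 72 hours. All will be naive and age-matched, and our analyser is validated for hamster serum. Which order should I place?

An unfamiliar species raises doubts about the assays, but the validation answers those. What I notice instead is that the larger groups would all be observed at the same hour. If harm has a quick, passing component and a delayed one, extra replicates at the end cannot recover what has already subsided.

Mice can show both components: an early enzyme rise, probably from capsids destroying liver macrophages, and a later one associated with viral gene expression. Hamsters have those macrophages too, so I suspect that necropsy serum could flatter a vector whose toxicity comes early. I can't assume the mouse timing, particularly as labs disagree about late injury and hamsters support more adenovirus replication.

I'll order the catheterised animals and provisionally sample every group, vehicle included, at about 12 hours and at 48–72 hours for ALT, AST and LDH. Normal values at just one of those times won't count as safety. With humane endpoints agreed beforehand, I'll first check 6, 12, 24, 48 and 72 hours in a small pilot, then adjust the schedule while retaining an early and a late sample.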